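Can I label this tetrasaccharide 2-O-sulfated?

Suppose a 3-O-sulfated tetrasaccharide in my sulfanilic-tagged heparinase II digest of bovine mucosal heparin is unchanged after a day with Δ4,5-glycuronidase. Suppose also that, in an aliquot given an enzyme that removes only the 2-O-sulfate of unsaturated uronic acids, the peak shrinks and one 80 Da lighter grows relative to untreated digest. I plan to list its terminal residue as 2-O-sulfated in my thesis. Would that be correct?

Yes, it would. This kind of assignment goes wrong when glycuronidase resistance is its only support. A terminal 2-O-sulfate does block that enzyme, but in sulfanilic-tagged digests of bovine mucosal heparin, many 3-O-sulfated tetrasaccharides with a free 2-OH are left intact as well. After heparinase II digestion, expect about a quarter of the resistant tetrasaccharide peaks to lack the terminal sulfate.

Your other aliquot decides the matter. The enzyme you describe is Δ4,5 2-O-sulfatase, which acts on the very position you want to assign, and 80 Da is the mass lost when one sulfate is replaced by a hydroxyl. A tetrasaccharide that already had a free terminal 2-OH would have nothing there to lose. Whatever makes those other species resist glycuronidase has no bearing on that conversion.

With the parent falling and the lighter product rising against an untreated control, you would have direct evidence for the sulfate, and the resistance would be just what that sulfate predicts. List the terminal residue as 2-O-sulfated, and cite the 80 Da loss as your evidence.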